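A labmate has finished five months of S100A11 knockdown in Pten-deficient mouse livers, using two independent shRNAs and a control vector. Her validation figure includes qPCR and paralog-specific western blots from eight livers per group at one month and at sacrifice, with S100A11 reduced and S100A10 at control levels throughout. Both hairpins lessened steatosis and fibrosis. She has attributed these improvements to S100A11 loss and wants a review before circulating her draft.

She should keep her interpretation and circulate the draft. The ordinary comparison of each hairpin with the control vector answers her question, with the mouse as the unit of analysis and effect sizes reported with confidence intervals.

Attribution becomes difficult when extended S100A11 silencing also pulls down S100A10 protein, a change that transcript panels and brief culture tests can leave undetected. Because S100A10 loss reduces scarring and favors tumors in fatty liver, it can make fibrosis protection look larger and might hide protection against tumors. This coupling may not occur everywhere, and laboratories differ over which way S100A10 loss moves steatosis, so each group should check its own animals.

Her figure already supplies that check. S100A10 protein was measured in the treated livers themselves, early and at the end, and it was preserved. There is no secondary loss for an S100A10-only group to explain or for a rescue to correct. Agreement between the two hairpins further supports her reading. She can cite the blots in her results and proceed without additional mice.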